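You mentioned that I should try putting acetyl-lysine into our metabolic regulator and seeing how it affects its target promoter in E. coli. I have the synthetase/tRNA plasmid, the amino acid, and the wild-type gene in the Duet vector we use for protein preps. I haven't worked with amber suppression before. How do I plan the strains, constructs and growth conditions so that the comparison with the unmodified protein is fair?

Compare the proteins at matched levels, since amber suppression lowers yield, which could masquerade as an acetylation effect. Try your Duet plasmid in a non-DE3 strain before subcloning. T7 polymerase can swamp regulation, but without it a high-copy T7lac vector like pRSFDuet can still give modest, IPTG-adjustable expression, probably through host polymerase. This may not hold for your construct, so run a pilot blot.

1. Delete the regulator in a K-12 strain carrying a reporter for the target promoter (and lacking native lacZ, if you assay β-galactosidase). Deleting cobB helps preserve the acetyl group, but affects metabolism, so use that background throughout.
2. Make the lysine-to-TAG version in the Duet vector, checking compatibility with the synthetase plasmid. Give both versions a C-terminal tag and a TAA stop, and check that tagged wild type complements.
3. Put the synthetase/tRNA plasmid in every strain, including an empty-vector control at each IPTG dose. Glutamine and arginine substitutions are useful, imperfect cross-checks.
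4. Grow everything in the same defined medium with 5 mM acetyl-lysine, added before induction. If you keep cobB, add 10 to 20 mM nicotinamide to all cultures.
5. Run each strain without acetyl-lysine too. The TAG version should give almost no full-length protein, and any activity points to readthrough or the truncated fragment.
6. Try 0, 3, 5, 10, 15, 100 and 1,000 µM IPTG, expecting the TAG version to need much more than wild type. Plot reporter output against full-length protein by Western blot, using three independent cultures harvested at matched OD.

Subclone into a low-copy, tunable vector with a host-recognized promoter if wild type is undetectable or unresponsive, or you need native levels or a true off state.

Confirm acetylation by mass spectrometry, including on wild type. If levels won't match, purify both forms from a DE3 host and compare DNA binding directly.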